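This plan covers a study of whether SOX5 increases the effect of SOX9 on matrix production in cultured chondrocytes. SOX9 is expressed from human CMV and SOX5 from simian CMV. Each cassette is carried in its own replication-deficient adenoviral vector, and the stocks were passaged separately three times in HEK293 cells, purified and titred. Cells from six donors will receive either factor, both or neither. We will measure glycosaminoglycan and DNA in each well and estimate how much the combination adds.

Doses will be based on infectious titre. That would be unsafe if these promoters lay in the same orientation in one viral genome. Human and simian CMV can recombine despite only about 61% identity, nearly eliminating the gene between them within three passages, so such a design calls for an unrelated partner such as EF1α. Here each genome has one CMV promoter, and the stocks were grown apart. No gene lies between related promoters, so we will use the vectors as built, with routine quality control.

1. Calculate each inoculum as cell number multiplied by the desired infectious units per cell, divided by the stock's infectious units per millilitre.

2. Run a pilot dose series and choose doses that transduce most cells while preserving viability. Stain for both proteins, since some cells in a mixed inoculation may receive only one vector.

3. Assign triplicate wells from each donor to the four conditions, randomising plate positions. Add empty vector as needed to equalise the total viral dose, including in the control.

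4. Harvest all conditions after the same interval. Read glycosaminoglycan and DNA against their standard curves, divide the first by the second, and average the replicate wells. Exclude wells only for recorded technical failures.

5. Fit a model containing SOX9, SOX5 and their interaction, with donor as a blocking factor. Inspect the residuals and use a log scale if the spread rises with the mean.

6. Report the contrast between the combination and SOX9 alone, with its 95% confidence interval, as the primary result. Report the interaction separately, stating its scale, and plot each donor's values.

The conclusions will describe the average response of cultures given these doses.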